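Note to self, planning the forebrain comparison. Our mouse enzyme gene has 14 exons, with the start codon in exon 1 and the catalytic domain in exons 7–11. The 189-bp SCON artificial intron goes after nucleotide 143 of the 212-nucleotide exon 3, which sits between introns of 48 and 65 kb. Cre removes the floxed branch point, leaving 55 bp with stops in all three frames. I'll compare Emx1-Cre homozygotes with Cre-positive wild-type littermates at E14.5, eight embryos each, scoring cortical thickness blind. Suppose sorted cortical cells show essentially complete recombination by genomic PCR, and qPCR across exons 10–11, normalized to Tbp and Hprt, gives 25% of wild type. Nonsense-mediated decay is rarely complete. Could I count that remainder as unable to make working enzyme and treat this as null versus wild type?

Your 25% could well be message that escaped decay, so I would start with what each possible transcript could encode. Unrecombined cells would need to make up something like a quarter of the sample to explain it alone, which your genomic PCR excludes. Transcripts retaining the 55 bp stop well before the catalytic domain. Skipping exon 3 removes 212 nucleotides and shifts the frame, so that should be inactive too. A downstream promoter or translation restart is conceivable, but nothing you describe points to one.

What does Cre leave behind, though? It removes the branch point, but the artificial intron's splice donor should remain. That donor could join directly to exon 4, using the natural intron's branch point and acceptor, though labs differ on whether they see such skipping. With flanking introns of 48 and 65 kb, splicing depends on recognition across the exon, and a 143-nucleotide exon ending in a strong donor is a credible competitor to the 267-nucleotide version containing your stops. This splice would discard all the stops along with the last 69 nucleotides of exon 3. Because 69 is divisible by three, the message would stay in frame, escape decay and encode a protein missing just 23 amino acids, with its catalytic domain intact.

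How often would that have to happen? If I assume decay leaves 10% of the stop-containing message, use of this donor in just one transcript in six gives your 25%, and two thirds of that remainder would encode potentially active enzyme. For many enzymes, that much could sustain substantial function. Your exon 10–11 assay cannot distinguish these products.

I am confident you cannot call this a null yet, although the rescue splice is only a risk. Before the thickness comparison, run RT-PCR from exon 2 to exon 4 on the sorted cells and sequence the products, looking for one 69 nucleotides shorter than wild type. If only disrupted reading frames appear, proceed with it as a presumptive null. If the in-frame product appears, treat the allele as a possible hypomorph unless an enzyme assay shows that activity is gone.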